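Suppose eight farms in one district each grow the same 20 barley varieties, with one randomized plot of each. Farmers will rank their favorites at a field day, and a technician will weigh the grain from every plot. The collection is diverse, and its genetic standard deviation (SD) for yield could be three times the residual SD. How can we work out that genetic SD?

Start with what each observation preserves. A rank records only which plot did better. Two-stage estimates built on ranks tend to run low when replication is limited and genetic SD is about double the residual SD or more. Here, however, every plot is weighed in a balanced trial, so the gaps keep their size and the usual derivation applies.

Write the yield of variety i on farm j as

y_ij = μ + g_i + f_j + e_ij,

where the genetic effects g have variance Vg, the f are farm effects, and the independent errors e have variance Ve.

First, average each variety over the eight farms. All averages contain the same mean farm effect, which adds nothing to their spread. Each has error variance Ve/8, however high or low the variety yields, so all receive equal weight.

Second, calculate the sample variance S² of the 20 averages. Its expectation is Vg + Ve/8. Estimating Ve by the residual mean square, MSE, gives

estimated genetic SD = √(S² − MSE/8),

with zero used if the difference is negative. Report this estimate without adjustment.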